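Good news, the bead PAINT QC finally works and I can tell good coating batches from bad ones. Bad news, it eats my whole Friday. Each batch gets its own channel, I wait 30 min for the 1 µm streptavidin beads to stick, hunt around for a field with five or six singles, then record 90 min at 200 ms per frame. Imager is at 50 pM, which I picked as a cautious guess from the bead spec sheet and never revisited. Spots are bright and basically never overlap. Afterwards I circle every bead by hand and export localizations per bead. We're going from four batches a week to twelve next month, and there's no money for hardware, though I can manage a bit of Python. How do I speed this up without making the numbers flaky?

Raise the imager concentration, since event rate scales with it and your spots rarely overlap. Spec sheet capacity can vastly overstate the sites imagers reach, at least with docking strands hybridized to a biotinylated linker, so you may have plenty of room. Try 100, 200 and 500 pM on your densest good batch, and keep the highest where events per minute still rise proportionally. At 500 pM, about 9 minutes gives today's counts. Leave exposure and laser power alone. Also truncate old movies to see how early your verdicts stabilize.

Load all channels together so the beads settle in parallel, and increase bead concentration to get 20 to 30 singles per field. In Python, cluster drift-corrected localizations with DBSCAN, reject doublets by size and shape, and export linked events per bead.

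Before switching, confirm that known good and bad batches still separate, then reset your cutoffs. Run a reference batch every Friday to catch imager dilution errors.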